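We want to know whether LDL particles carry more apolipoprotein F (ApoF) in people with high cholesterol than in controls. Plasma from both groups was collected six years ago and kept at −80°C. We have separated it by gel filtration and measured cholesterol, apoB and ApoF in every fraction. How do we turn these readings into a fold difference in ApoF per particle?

Start with where ApoF sat when the blood was drawn. An amount L was on LDL, and an amount H was in a 470 kDa HDL-associated complex. At −80°C, a fraction f of L gradually dissociates and elutes near 96 kDa, while H appears stable. Summing concentration times fraction volume between the profile's valleys therefore gives:

- LDL peak = (1 − f)L
- 470 kDa peak = H
- 96 kDa peak = fL

After six years, expect f to approach one. Comparing LDL peaks alone would compare two remnants near zero. Addition removes the unknown f:

**L = LDL peak + 96 kDa peak.**

Each LDL particle has one apoB, so divide L by apoB in the whole LDL peak, both in moles. Using part of that peak would inflate the ratio. Your fold difference is the high-cholesterol group's mean ratio divided by the controls' mean.

Confirm that the three peaks recover about 90% or more of the ApoF loaded. Because H's stability rests on limited evidence, report L as a reconstruction suited to group comparisons.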